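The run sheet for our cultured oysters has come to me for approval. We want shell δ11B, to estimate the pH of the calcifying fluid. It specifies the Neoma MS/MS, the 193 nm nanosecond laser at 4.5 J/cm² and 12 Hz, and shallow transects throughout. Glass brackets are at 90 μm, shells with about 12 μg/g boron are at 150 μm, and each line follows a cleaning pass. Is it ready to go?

I'm reading down the sheet for anything that differs between standard and unknown. The correction is worked out on one and applied to the other, so it is only as good as their likeness during measurement. An effect peculiar to the unknown passes straight through, however steady the brackets look.

Fluence, repetition rate and mode agree, but the shells get nearly three times the beam area. My instinct says that more material loads the plasma and lowers δ11B, as on older instruments. On this one the values actually climb. Shallow transects won't protect us, because the rise occurs there too, which makes pit depth an unlikely cause. We would overestimate calcifying-fluid pH and might credit the oysters with raising it more than they do. The evidence on the slope is too thin, and the slope too variable, for me to subtract a number afterwards.

I'm sending the sheet back with shells and glass both at 80 μm. The poorest shell should give around 40 mV of 11B on 10^11 Ω amplifiers. If it needs a wider beam, the glass follows to within 10 μm. I'll add a shell-like secondary standard to confirm accuracy, and a note that diameters stay matched even if the shell ablates faster than the glass.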